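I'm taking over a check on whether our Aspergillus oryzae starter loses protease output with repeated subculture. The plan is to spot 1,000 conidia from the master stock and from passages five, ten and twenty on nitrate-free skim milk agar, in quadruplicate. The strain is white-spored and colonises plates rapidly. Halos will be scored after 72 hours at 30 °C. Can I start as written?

I'd be measuring a trace left around something that is still enlarging. A source that keeps overtaking its own trace looks weaker than it is, and a change in its pace can pass for a change in its output.

Here hyphae can cover the digested agar as it clears. If a late passage spreads faster, I could report a loss of protease that never occurred. If the master hides its entire halo, I'd have no baseline against which to see a real loss. Reading at 36 hours is no dependable escape, with so little enzyme released by then.

The plan needs a cold stage, which halts the colony while the protease already in the agar goes on working outward. After the three days at 30 °C, I'll outline and photograph each colony, wrap the plates against drying, and give them all seven days at 4 °C. Then I'll check the edges against the outlines and record colony diameter C, clearing diameter H, and (H − C)/2. Small declines may escape this screen, so any decision to replace the starter will rest on the day-ten halos together with a supernatant assay.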